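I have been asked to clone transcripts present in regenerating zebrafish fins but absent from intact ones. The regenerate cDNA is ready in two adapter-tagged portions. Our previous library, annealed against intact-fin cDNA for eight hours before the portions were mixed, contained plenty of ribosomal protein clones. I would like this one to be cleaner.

Most people would simply stretch those eight hours to two days. That alone could cost me the entire library, because the remaining strands would be too sparse to form amplifiable, two-adapter hybrids after mixing. I will go to 45 hours at 5% polyethylene glycol, but then bring it to 15% to get annealing moving again. That means 2.5 µl of 55% stock per 10 µl of mixture, no further denaturation, and another 24 hours at 68 °C. The best timing for fins is uncertain, so I will check shorter incubations alongside.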